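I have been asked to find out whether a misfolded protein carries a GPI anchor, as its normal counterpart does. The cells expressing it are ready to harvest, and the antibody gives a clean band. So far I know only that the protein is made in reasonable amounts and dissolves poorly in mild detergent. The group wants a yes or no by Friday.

Most people would partition native lysate in Triton X-114, but aggregates can stay aqueous despite their anchors, probably by burying the lipid. I will therefore denature in 3 M guanidine hydrochloride for 45 minutes before any separation. Diluting to 0.5 M can still leave the anchor-cleaving enzyme PIPLC inactive, so after that dilution I will separate at 37°C, discard the aqueous layer, and dilute the detergent layer twelvefold. Only then will I digest and separate again, looking for enzyme-dependent loss from detergent. These conditions are lightly tested, so a known anchored protein must shift too.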